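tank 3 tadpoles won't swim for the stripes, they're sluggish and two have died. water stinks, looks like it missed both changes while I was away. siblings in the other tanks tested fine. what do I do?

Foul water is almost certainly the cause, probably through ammonia or nitrite and low oxygen. Get the survivors into clean water now and leave the stripes until they recover.

- Remove the dead animals and debris, and save a cup of water to test for ammonia, nitrite and pH.
- Move the tadpoles gently, in a cup, to a clean tank of your usual rearing medium, matched to within a degree or two. Carry over little old water, and split them if crowded. This is safer than topping up, which can raise the pH and make the remaining ammonia more toxic.
- Aerate gently, skip food for a day, then feed lightly.
- Change about half the water daily for the next few days, aiming for no detectable ammonia or nitrite.
- Give them their own net and handle them last.

You may lose another one or two, but the rest should perk up within two or three days. Record the deaths and tell your animal care staff. Call the vet if deaths continue in clean water or you see redness, swelling or fuzz, and euthanize any that cannot stay upright.

Exclude this session's results and use the siblings for now. You can retest tank 3 alongside them after a week of normal swimming and feeding, but match by stage, since they may have fallen behind.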